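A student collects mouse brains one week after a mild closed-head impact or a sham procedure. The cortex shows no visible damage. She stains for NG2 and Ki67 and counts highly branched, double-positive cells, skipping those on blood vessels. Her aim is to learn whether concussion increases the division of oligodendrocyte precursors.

**Do her criteria identify precursors?**

No. Even without a lesion, microglia can be NG2+ and stay branched while dividing.

**Why might shams fail to cancel the error?**

Insults can multiply dividing microglia, by around eightfold in young adult rats a week after 10 Gy irradiation. The size after mouse concussion may differ, so she must check both groups.

**What should she change?**

She should stain Iba1, NG2 and Ki67 together and confirm labeling around each nucleus in confocal stacks. Iba1+ cells count as microglia or macrophages, and only nonvascular NG2+/Iba1− cells count as presumptive precursors.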